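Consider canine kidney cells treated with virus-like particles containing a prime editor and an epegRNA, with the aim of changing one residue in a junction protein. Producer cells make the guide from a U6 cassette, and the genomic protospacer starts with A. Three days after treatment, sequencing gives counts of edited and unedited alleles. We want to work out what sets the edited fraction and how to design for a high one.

An allele can be edited only by an editor carrying a guide. Well below saturation, we can therefore write, approximately, E ∝ D × L × p. Here E is the edited fraction, D is particle dose, L is the number of loaded editors per particle, and p is the chance that each completes an edit before decaying.

The recipient cells make no replacement complexes, and epegRNA tends to be limiting because it binds Cas9 relatively weakly. Any loss in L or p thus passes directly into E.

The customary G prepended for U6 creates a 21-nucleotide spacer. Its overhang probably lowers L and may lower p by slowing target opening and nicking. At some sites, expect the combined cost to be roughly three- to fivefold.

It follows that the spacer should stay at 20 nucleotides. Keep the native A, or use G followed by positions 2–20, and confirm that cloning adds nothing ahead of it.

This argument cannot rank those two designs, and few targets have been examined. Hold D equal across replicated dilutions of both and the 21-mer, then compare E, calculated as correctly edited, indel-free reads divided by all aligned reads.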